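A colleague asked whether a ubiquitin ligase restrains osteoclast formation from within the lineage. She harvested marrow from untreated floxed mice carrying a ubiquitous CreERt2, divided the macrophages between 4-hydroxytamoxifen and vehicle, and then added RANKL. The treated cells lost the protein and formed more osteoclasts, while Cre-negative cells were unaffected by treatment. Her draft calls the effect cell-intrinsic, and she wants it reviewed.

Reading a knockout culture as evidence of an intrinsic role fails when the gene was deleted throughout the living mouse. Precursors can carry the influence of that mutant environment into the dish, and this can produce the whole phenotype.

Her donors, however, were untreated, and the ligase was lost only after isolation. Both halves of each preparation therefore share the same past. Protein loss is confirmed, and the Cre-negative cells account for the drug. She should compare treated and vehicle wells, paired by donor, and keep her conclusion as written.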